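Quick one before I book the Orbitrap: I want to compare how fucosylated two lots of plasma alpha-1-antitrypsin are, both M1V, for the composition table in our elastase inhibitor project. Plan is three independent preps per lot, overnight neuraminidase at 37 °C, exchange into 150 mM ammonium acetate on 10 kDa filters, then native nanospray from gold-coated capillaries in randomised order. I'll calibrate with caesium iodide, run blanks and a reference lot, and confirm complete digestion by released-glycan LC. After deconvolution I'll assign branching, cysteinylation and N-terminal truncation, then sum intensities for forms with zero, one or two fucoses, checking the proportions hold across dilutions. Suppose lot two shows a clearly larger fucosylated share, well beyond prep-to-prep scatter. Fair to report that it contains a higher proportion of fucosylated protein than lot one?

My first question is whether anything else could pass for fucose in these spectra. Two fucoses add about 292 Da and one sialic acid about 291 Da, which would be effectively indistinguishable on an intact protein of this size. However, you remove the sialic acids and independently confirm complete digestion, so that ambiguity should be gone.

Next I consider the remaining mass differences. One fucose adds 146 Da, an extra antenna 365 Da and cysteinylation 119 Da, while losing the five N-terminal residues removes about 526 Da. Some combinations fall within roughly 12 to 30 Da of each other, but a well-desolvated native Orbitrap spectrum should distinguish them, and you are assigning these features explicitly. Five fucoses would mimic two extra antennae, but such heavy fucosylation should be negligible here. The alanine and valine variants differ by 28 Da, close to the gap between cysteinylation and fucosylation, yet both lots are M1V, which removes that concern.

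Could the preparation or ionisation favour one lot? A 10 kDa filter should retain all these glycoforms alike, and a small neutral sugar should barely affect the response of a folded, desialylated protein near 50 kDa. Any modest bias would also be shared between lots. Salt adducts, saturation and drift are reasonably covered by the buffer exchange, dilution checks, reference lot and run order. Finally, intact mass cannot distinguish core from antennary fucose or locate it to a site, but your claim needs neither. Summing by fucose count measures the share of molecules carrying at least one, which is the quantity you want.

I would go ahead as planned. If the difference is well beyond preparation scatter and holds across dilutions, it is fair to report that lot two contains a higher proportion of fucosylated protein, as measured by relative native MS intensities after desialylation. I am fairly confident in that reading, and I judge the risk of an artefact producing such a difference to be low.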